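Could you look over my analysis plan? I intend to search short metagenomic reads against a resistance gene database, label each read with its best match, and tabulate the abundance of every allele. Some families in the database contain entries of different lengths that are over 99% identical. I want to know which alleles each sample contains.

Align your top-hit references against their family, tracing shortened entries to the full-length alleles containing them. Nearly identical references tie, so one gene can collect several names, with short entries possibly favoured by tie-breaking. Assembling the complete gene offers one way to confirm the allele.

Tracing alone may mislead, so run simulated reads from the candidate and each close relative separately through your pipeline. Try merging, counting each read once, only if the candidate alone yields the shortened labels. Where neither a complete gene nor distinguishing reads settle the allele, tabulate the family, noting any candidate that passed.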